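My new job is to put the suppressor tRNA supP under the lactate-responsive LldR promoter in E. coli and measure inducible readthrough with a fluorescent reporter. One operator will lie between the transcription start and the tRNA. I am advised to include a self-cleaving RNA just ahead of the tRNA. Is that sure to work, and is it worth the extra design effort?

Without that element, I could build everything correctly and get no suppression. RNase P trims natural leaders, but supP attached straight to this operator can still lose all its activity.

So will the advice work? Yes. For this promoter and this tRNA, a hammerhead ribozyme has been put to use, and it brings back inducible readthrough. That doesn't make it the best of all conceivable fixes, and with another operator or tRNA I would test afresh. But I have the very pairing it works for. I can't say the same for placing a natural leader after the operator.

Getting activity back is separate from getting a tight off state. Uninduced readthrough remains substantial when release factor 1 is missing, so I'll pick a suppressor-free strain that retains it.

I'll leave the operators alone and place the hammerhead between the transcribed one and supP. Its 5′ arm will pair with the tRNA's first bases, and its cut will fall immediately before nucleotide one. Then I'll measure fluorescence per optical density, induced and uninduced, against cells with no suppressor.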